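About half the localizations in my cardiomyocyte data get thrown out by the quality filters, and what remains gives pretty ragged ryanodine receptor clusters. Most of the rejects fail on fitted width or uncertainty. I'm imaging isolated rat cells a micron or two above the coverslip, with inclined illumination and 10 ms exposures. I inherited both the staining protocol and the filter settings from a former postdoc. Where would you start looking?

I'd start with the raw frames and the rejected localizations. Losing half isn't unusual at that depth, and my first suspicion is that the inherited filters are too tight for your conditions. Plot width, photons and uncertainty, and render accepted and rejected events separately.

1. If the rejects trace the same clusters and the cutoffs slice through the main peaks, loosen them. Confirm pixel size and camera gain, then try a sigma of about 100 to 200 nm and uncertainty below 25 to 30 nm for Alexa 647.
2. If fits are broad and sit on haze, suspect defocus or aberration. Compare with surface clusters next to the coverslip, then adjust the illumination angle and correction collar. Those rejects should stay out.
3. If blinks are dim and last several frames, 10 ms is splitting their photons. Try 20 to 30 ms, or merge consecutive detections before filtering on uncertainty. Use fresh buffer.
4. If wide, bright fits concentrate in cluster centers or early frames, emitters are overlapping. Turn off the 405 nm light and wait longer before recording. If crowding persists, titrate the secondary down twofold to fourfold.

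Ryanodine receptor clusters really are irregular, so some raggedness is expected. After drift correction, reconstruct the two halves of the movie separately. Matching outlines suggest adequate sampling, while different ones call for more frames or better labeling.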